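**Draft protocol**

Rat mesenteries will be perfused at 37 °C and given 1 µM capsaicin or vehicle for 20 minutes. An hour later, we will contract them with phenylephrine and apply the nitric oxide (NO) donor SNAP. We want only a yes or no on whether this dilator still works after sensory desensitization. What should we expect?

**Comments**

A treatment aimed at one pathway can alter a linked one and distort its apparent share, as when calcium channel blockers also reshape a neuron's voltage spike.

That spillover will occur here. Capsaicin releases the peptide CGRP, which nearly stops stimulated endothelial NO production within an hour, although prostanoids preserve acetylcholine relaxation. Anyone attributing a lost dilation to nerves must test NO separately.

You are asking only whether a response survives, however, and SNAP supplies its own NO directly to smooth muscle. Lost endothelial synthesis cannot change that answer. Expect relaxation in both groups, and proceed as drafted.

1. Treat the beds and wash for an hour.
2. Establish comparable phenylephrine tone.
3. Give 300 nM SNAP for two minutes and record whether each bed relaxes.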